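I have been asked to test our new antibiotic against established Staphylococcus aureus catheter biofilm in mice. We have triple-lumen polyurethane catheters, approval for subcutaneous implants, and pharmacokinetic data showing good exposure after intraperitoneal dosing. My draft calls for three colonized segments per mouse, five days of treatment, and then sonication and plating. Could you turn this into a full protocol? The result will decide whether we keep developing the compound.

The most important change is to open the segments lengthwise and implant them lumen side down. Under the skin, whole segments have no flow and become blocked by tissue and immune cells. Bacteria inside can escape the drug yet still appear on your plates, so you could abandon a useful compound.

1. Cut uniform segments of 0.5 to 1 cm and split them before inoculation. Inspect all three channels, because a single cut may leave one closed.
2. Coat them overnight in serum. Incubate with about 10⁶ cells/mL for 90 minutes at 37°C, then rinse. Plate some spares to verify even attachment.
3. Slide the pieces into the subcutaneous tunnel with the opened channels directly against the tissue beneath. Correct any flipping or overlap before closing, and handle every group identically.
4. Run an untreated time course and begin therapy at the plateau. Day three is a reasonable first guess, but it applies to dexamethasone-immunosuppressed mice and needs confirming in yours.
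5. Pilot vehicle against a reference drug. For S. aureus alone, use vancomycin at 55 mg/kg intraperitoneally twice daily for five days. It can fail even on opened pieces if Candida albicans is also present.
6. Run the main experiment with vehicle and compound groups, plus a group sampled just before dosing. A fall below that baseline distinguishes killing from suppressed growth.
7. Record orientation and plugging at explantation, then sonicate and plate. Average the three log10 CFU values for each mouse. The log reduction is the vehicle group mean minus the treated group mean.
8. Repeat on separate occasions, since responses vary.

Evidence on how much splitting helps is thin. If vancomycin fails, investigate access, ideally with whole and split pieces side by side, before blaming tolerance. A positive result for your compound will apply to biofilm in contact with tissue. Claims about lock therapy or blood flow would require an intact vascular catheter model.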